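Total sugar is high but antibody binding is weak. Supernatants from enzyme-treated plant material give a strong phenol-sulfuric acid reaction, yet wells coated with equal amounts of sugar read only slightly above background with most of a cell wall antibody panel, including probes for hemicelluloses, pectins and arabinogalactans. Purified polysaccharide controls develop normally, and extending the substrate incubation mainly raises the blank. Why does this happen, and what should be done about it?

Most of that sugar is probably monosaccharides and short oligosaccharides. They react strongly with phenol-sulfuric acid but wash off ELISA plates, so equal sugar loading gives very little bound polymer. Side activities in crude enzymes can also destroy epitopes across the panel. Your controls show that detection works, so return to the normal substrate time.

First run an enzyme-only sugar blank, because some preparations contain sugar stabilisers. Then precipitate an aliquot of digest with four volumes of ethanol overnight in the cold, and measure sugar in both fractions. If most stays soluble, small fragments dominate. Redissolve the pellet and coat by its sugar content, starting around 10 µg/mL. If there is little polymer, repeat the digestion with tenfold less enzyme for one to four hours, or use a purified enzyme.

The other possibility is that enzyme protein competes for the plate or keeps digesting during coating. Spike a control polysaccharide into buffer, untreated digest and digest boiled for ten minutes. Poor recovery in both digests suggests competition, which dilution often relieves. If boiling restores recovery, compare heated and unheated no-enzyme extracts before making it routine. With un-pretreated material, heat can lower soluble arabinogalactan and RG-I signals, probably by precipitating protein-linked glycans. If they fall, read those antibodies from aliquots that were only chilled, clarified and frozen.

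If the fragments themselves matter, use a competitive ELISA, which can detect surviving epitopes in solution, or analyse them by HPAEC-PAD. You can also probe alkali extracts of treated and untreated residues to see which epitopes were removed.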